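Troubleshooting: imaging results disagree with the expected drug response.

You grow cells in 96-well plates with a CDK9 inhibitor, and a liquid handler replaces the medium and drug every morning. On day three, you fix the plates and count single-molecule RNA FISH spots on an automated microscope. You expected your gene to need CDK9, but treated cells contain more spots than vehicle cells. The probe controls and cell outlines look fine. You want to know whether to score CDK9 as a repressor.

Every well was fixed on day three, so none shows the initial response. Kinase activity can return despite fresh drug, and a transcript can fall and rebound within a day even while activity stays low. Extra spots could therefore come from a gene that needs CDK9.

Repeat the run, fixing treated and vehicle wells at 2, 4, 24 and 72 hours. The early plates matter most. At each time, count spots and stain parallel wells for RNA polymerase II phospho-Ser2 and total polymerase II. Divide the background-subtracted nuclear phospho-Ser2 signal by the total signal, then divide the treated value by its matched vehicle value.

Score the gene from the first plate where this ratio is clearly below one. If the ratio later approaches one, suspect adaptation. If it stays low, escape from the drug is unlikely, but a reversal in spot counts may still be rebound. Timing has to be established for your own cells.

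These drugs can hit other kinases, so confirm the direction by depleting CDK9 genetically and measuring the protein lost.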